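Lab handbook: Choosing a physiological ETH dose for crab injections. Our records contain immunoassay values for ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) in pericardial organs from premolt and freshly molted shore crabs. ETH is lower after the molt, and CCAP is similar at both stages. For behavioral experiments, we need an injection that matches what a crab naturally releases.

Do not use the difference in organ content as the dose. ETH is concentrated on the anterior and posterior bars, which are easily lost near the molt. Their loss alone can look like 95% depletion.

1. Set aside values from organs never scored for intact bars. Steady CCAP cannot validate them, because CCAP also fills the surviving trunks.
2. Base the dose on finely staged hemolymph, because that reflects actual exposure. Expect a peak near 2 nM just before emergence is complete.
3. Confirm HPLC co-elution with synthetic ETH, because nonspecific signal would inflate the dose.
4. Calculate amount = concentration × hemolymph volume. Since 1 nM is 1 pmol/ml, reaching 2 nM in 12 ml takes 24 pmol. This ignores clearance, so it gives a starting dose without measuring total release.
5. Check that stores could supply this amount, using both organs of a pair. Score them before extraction and log anatomical exclusions by stage, because torn organs understate the supply.
6. Quote no percentage released from the old records, because tissue loss could explain the drop.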